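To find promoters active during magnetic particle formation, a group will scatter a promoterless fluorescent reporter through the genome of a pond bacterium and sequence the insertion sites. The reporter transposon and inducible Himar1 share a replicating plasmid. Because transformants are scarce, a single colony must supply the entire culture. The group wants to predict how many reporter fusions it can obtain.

Let loss-free growth give N cells after g generations. If leaky transposition removes a fraction p per generation, N(1 − p)^g donors remain. With induced insertion probability a, expect about aN(1 − p)^g insertions, only some forming active fusions. Maximising activity alone can backfire, because a helps linearly while p compounds. Therefore use the strongest enzyme that remains stable through g generations of selective passage beside empty vector. Try C9 for brief growth on a temperature-sensitive plasmid. Where C9 lines fail or fade, use E137K with promoter and riboswitch control, the starting design for Chlamydia.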